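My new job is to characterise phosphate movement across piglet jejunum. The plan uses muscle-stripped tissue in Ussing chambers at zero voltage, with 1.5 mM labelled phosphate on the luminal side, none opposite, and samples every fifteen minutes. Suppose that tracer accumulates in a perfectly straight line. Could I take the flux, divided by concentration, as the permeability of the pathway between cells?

The counter records arrivals without asking how they travelled. A signal that several processes share will exaggerate whichever one it is named after. I'm reminded of glycolytic capacity estimated from acid release: even cells given no sugar appear to have some, probably because the acid is overestimated or has another source.

Here carriers could be adding to diffusion, and steady pumping gives just as straight a line. I would then report junctions leakier than they are. Being far above the carrier's Km is no protection, since saturation limits its contribution without making it small. Mouse jejunum has little NaPi-IIb, yet favours absorption at 2 mM, although the directions are similar at 70 mM. For piglets, that gives me only a suspicion.

To settle it, I'll mount adjacent pieces with the 1.5 mM phosphate and tracer on the blood side instead. Passive flux should match in both directions, so I'll put a confidence interval on their ratio. If absorption wins, I'll estimate active flux from the difference, and passive permeability from reverse flux divided by concentration.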